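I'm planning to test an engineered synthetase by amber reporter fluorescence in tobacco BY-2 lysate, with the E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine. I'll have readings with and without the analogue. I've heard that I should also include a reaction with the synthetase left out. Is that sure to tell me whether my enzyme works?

Yes, if the complete reaction reproducibly beats it. A tie leaves the question open, since an active enzyme may have little room to raise the signal.

You do need that reaction. Your tRNA and analogue give readthrough in BY-2 lysate without any added synthetase, and this fluorescence disappears when the analogue is withheld, just as the enzyme's contribution would.

Put four reactions on each plate: complete (C), lacking only synthetase (H), lacking only analogue, and an amber-free reporter (R). Subtract a template-free blank from all of them, and repeat with independently assembled mixes.

Should H be at blank level, your planned comparison is adequate. Otherwise, calculate (C − H)/R and attribute only that gain to the enzyme.

For a tie, run a synthetase series beginning at zero. When C and H are both close to R, the first thing to try is less analogue or tRNA in that series, with a fresh zero-enzyme reaction for each condition. Accept the enzyme once adding it consistently raises fluorescence above the matching reaction without it.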